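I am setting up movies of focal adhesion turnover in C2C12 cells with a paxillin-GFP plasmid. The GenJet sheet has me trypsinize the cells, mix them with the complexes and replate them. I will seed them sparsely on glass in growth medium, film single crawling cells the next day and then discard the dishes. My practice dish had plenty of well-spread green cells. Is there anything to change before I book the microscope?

Keep the supplier's procedure. Transfecting C2C12 cells in suspension with GenJet causes trouble when they must later fuse into myotubes, because differentiation suffers and little protein is made. That work calls for transfecting an attached, nearly confluent layer. Your experiment ends the next day with single myoblasts in growth medium, so fusion never comes into it, and replating usefully lets you set a low density. Transfect as the sheet describes, allow the cells to spread overnight, and film moderately bright ones with distinct adhesions.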